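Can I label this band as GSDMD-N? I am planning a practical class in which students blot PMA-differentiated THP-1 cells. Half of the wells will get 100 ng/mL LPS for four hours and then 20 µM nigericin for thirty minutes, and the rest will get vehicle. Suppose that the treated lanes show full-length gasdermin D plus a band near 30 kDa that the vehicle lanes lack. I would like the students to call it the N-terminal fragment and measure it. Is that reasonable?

Yes, label it as the canonical N-terminal fragment and have them measure it in the usual way.

The time to worry about a band of that size is when the stimulus is something like a mycobacterial infection. THP-1 cells infected with mycobacteria produce two GSDMD bands at 30–32 kDa, and two different antibodies pick up both. Only the upper one runs with the pore-forming fragment. People doing those experiments need an LPS plus nigericin lane to identify it, and they report the other band as unassigned.

Your cells receive only LPS and nigericin, which is the very treatment that defines the reference band. It activates the NLRP3 inflammasome and caspase-1, which cuts GSDMD to release the N-terminal fragment. An additional reference lane would simply duplicate your sample.

For the class handout, I would use these steps:

1. Harvest treated and vehicle wells together, lyse them with protease inhibitors, and keep the lysates cold.
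2. Load equal amounts of protein on a 12% Bis-Tris gel, with a ladder and with the two conditions side by side.
3. Transfer the proteins, then probe with an antibody that recognizes the N-terminal part of GSDMD. Probe for a loading control as well.
4. Take an exposure in which none of the bands to be measured is saturated.
5. Draw a box around the induced band, and place an identical box at that height in each vehicle lane.
6. Subtract local background, then divide by the background-corrected loading control for the same lane.
7. Plot the normalized values for independent wells. Avoid expressing them as a fold increase over vehicle, because dividing by a signal near zero gives an unstable number.

Keep your two conditions as planned, and have the students title the graph "GSDMD N-terminal fragment after LPS and nigericin".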